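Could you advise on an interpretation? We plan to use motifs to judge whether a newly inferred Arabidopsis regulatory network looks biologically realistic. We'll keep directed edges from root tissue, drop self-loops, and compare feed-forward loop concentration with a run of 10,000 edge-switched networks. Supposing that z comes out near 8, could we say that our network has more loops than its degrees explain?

All your evidence would come from within one calculation. Internal diagnostics can look excellent while missing whatever that calculation holds fixed. Chemists meet this when classifying rings in excited molecules by their magnetic response: a method can pass its spin check, yet another method labels a borderline ring differently. The reason is unknown, but the limits of the check carry over.

You would be fixing both a sampling history and a statistic. Switching builds each network from the last, so a chain may stay among close relatives. Its standard deviation then tends to be too small, inflating z, while its mean can err either way. You could endorse your network on an accident of sampling.

So that result would give you only a candidate motif, because even 10,000 correlated networks can yield quite different significance on a rerun. Use four or more differently seeded chains, save every count, and compare means, spreads and verdicts. If they differ, switch more before and between samples, and call persistent disagreement unresolved. Also, "more loops" requires a test of counts. Concentration has a denominator that shifts on randomization and can give the opposite verdict, so compute both, and describe enriched concentration as "a larger share of subgraphs".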